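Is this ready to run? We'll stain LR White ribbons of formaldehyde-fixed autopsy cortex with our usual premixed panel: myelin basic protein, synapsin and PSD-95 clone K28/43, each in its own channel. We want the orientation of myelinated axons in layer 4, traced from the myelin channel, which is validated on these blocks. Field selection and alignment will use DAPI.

The thing I checked was your use of a single-site probe on material that may have changed before preservation. A concealed site can make a protein seem absent, much as a purified protein can stop binding its partner when its subunits pair up, probably over the contact surface.

K28/43 is vulnerable here. Though good on mouse and surgical cortex, it gives almost no specific signal in autopsy sections, possibly through postmortem change to its site. Anyone counting synapses would need to screen siblings such as K28/77.

To mislead you, however, that signal has to enter your measurement. You choose and align fields with DAPI and trace axons from myelin, so even a blank PSD-95 channel would leave every angle unchanged. Run the panel as written and trace the axons as planned.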